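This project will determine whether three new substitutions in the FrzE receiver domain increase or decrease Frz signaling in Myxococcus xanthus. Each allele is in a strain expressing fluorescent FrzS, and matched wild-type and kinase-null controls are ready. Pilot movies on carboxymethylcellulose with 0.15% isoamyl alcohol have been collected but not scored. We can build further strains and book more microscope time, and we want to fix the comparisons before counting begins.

Reversal frequency can be low when Frz signaling is either weak or apparently excessive. Receiver mutants can outpace wild type at low stimulus yet nearly stop at its plateau, so the pilot dose alone cannot classify our alleles.

The primary analysis will compare all genotypes at 0, 0.03, 0.06, 0.075, 0.09, 0.15 and 0.3% isoamyl alcohol, adjusting the range if our wild-type plateau differs. We will impose no saturating fit and will report differences on each side of any crossover.

For every allele whose reversals collapse, we will delete the amplifier gene frzZ. High-dose recovery toward the frzZ single-mutant rate will support lost inhibition, whereas insufficient signaling predicts no recovery. We will also pair these alleles with hyperactive FrzCD, without alcohol, to test whether collapse occurs independently of chemical toxicity.

Cells will be imaged every 15 seconds for at least 10 minutes. Rates will equal direction changes with a FrzS pole switch divided by tracked time, which excludes stick-slip movements. Any conclusion of over-signaling will be reported as a genetic inference whose molecular basis remains open.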